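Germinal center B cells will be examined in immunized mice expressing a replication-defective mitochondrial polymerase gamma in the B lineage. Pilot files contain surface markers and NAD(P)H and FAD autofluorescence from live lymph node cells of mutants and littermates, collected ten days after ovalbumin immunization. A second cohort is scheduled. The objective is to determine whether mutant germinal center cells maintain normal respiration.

A higher FAD/(NAD(P)H+FAD) will not count as greater respiration. Unlike acute inhibition, a persistent replication defect can raise it by keeping NAD(P)H close to resting values. Each mouse's naive B cells will provide the resting reference. Following 45–60 minutes in defined media containing or lacking glucose, we will measure both signals at baseline and at plateau after approximately 10 µM oligomycin. An elevated ratio with minimal NAD(P)H gain relative to littermates will be scored as probable impairment. As this pattern varies among laboratories, respirometry on sorted cells will test it here.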